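H-phosphonate coupling is meant to join a sugar to an alcohol through phosphate, with pyridine as the solvent. But pyridine so outnumbers the reactants that it can attack a reactive sugar itself, displacing the phosphorus group. Part of the sugar then ends up as an unwanted salt.

In high-pressure calorimetry, nitrogen is meant just to squeeze the sample. A flexible porous crystal can emerge from it with its structural transition shifted and its heat signal much reduced. Some powder turns dense and inactive, and trapped gas probably blocks more. The mechanisms differ, but each result partly reports on the surrounding medium.

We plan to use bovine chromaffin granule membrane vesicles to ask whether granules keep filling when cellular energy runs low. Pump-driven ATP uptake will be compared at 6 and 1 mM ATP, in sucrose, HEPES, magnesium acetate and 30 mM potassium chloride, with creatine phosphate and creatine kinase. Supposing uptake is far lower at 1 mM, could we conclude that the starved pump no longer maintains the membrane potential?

Here too the medium is taken for granted, although anything present in large excess can turn a slight chemical tendency into a major effect. Chloride corresponds to the pyridine and the nitrogen, and uptake to the yield and the heat signal.

Neither analogy predicts the details. In these vesicles, the best chloride concentration rises with ATP, from about 5 mM at 1 mM ATP to perhaps 10–20 mM at 6 mM. Nobody knows why. Lowering ATP thus leaves 30 mM chloride much further beyond the peak, and its inhibition would be blamed on the pump.

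The conclusion would not follow. Even at 100 mM chloride, where uptake is essentially gone, roughly 70% of the potential signal survives. Measure potential directly with oxonol V. Since some chloride helps, adjust it instead of replacing it as one would a solvent: titrate from 0 to 100 mM at both ATP levels, subtract concanamycin blanks and compare the peaks. Balance the salts with acetate or gluconate, and keep out sulfate, phosphate and phosphoenolpyruvate, which inhibit uptake themselves.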